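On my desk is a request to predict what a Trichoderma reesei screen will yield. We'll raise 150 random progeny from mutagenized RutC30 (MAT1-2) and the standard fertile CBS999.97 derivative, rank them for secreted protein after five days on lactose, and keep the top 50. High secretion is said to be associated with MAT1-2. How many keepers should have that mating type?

An association tells me that a group differs from its source population, so I need to know that population first. Mine consists of whatever lives after a cross with a genetically battered parent. Unequal survival can make an allele rare, and later selection can raise its share without making it common.

Here RutC30's rearrangements probably kill some spores, though nobody has proved it. The known result for this pair is about a quarter MAT1-2 overall. If I started from half and added a bias, I'd promise 30 or more and badly underdeliver.

These progeny aren't 1:1, and the bias is only enrichment over a low baseline. I'll predict about 40 MAT1-2 among all 150, and roughly 18 among the keepers, less firmly because the ranking depends on our assay. If the group needs 40 overall with 95% assurance, I'll size from the cross's whole-population frequency, 0.27, and ask for 183 isolates.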